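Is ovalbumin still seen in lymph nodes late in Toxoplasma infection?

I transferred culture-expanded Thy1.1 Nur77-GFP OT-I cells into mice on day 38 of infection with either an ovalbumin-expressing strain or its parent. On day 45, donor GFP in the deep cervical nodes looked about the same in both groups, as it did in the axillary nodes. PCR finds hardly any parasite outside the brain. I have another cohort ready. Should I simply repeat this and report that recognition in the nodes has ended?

Best answer: That conclusion does not follow yet. Under these conditions GFP can look identical while the share of extensively divided cells is several times higher with antigen. Culture carryover, antigen-independent induction and signal decay are possible explanations, but the cause is unsettled, and the problem may not extend to naive cells or early harvests.

For your next cohort, stain the expanded cells with CellTrace Violet immediately before injection into both infection groups. Harvest each node type and the brain separately a week later. Gate on Thy1.1, then count donors as fully diluted if they are as dim as unlabelled host CD8 cells. Express these as a percentage of all recovered donors, and subtract the parental group's mean from the ovalbumin group's mean for each node type. A consistently positive difference, analysed with experiment as a block, demonstrates antigen dependence. Fully diluted donors should also accumulate in the brain only with ovalbumin.

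Your axillary nodes may be just as positive, since low parasite DNA does not exclude antigen. Locating the recognition requires an earlier harvest or egress blockade after homing.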